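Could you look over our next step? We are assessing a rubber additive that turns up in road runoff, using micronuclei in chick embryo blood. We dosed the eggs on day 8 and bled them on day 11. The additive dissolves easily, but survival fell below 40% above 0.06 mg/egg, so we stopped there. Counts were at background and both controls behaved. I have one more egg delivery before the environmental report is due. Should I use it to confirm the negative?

Ordinarily you would repeat the run, but that would preserve its weakness: lethality below 1 mg/egg can keep doses too low to induce micronuclei. Use the delivery for a single day-9 application, which may allow twofold to tenfold more. Find the survival limit afresh, exploring beyond 0.6 mg/egg, then run three or more doses up to it with both controls. Still bleed on day 11. Spreading treatment across days 8 to 10 is not known to improve detection. Few compounds support the later schedule, so check any rise for dose dependence.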